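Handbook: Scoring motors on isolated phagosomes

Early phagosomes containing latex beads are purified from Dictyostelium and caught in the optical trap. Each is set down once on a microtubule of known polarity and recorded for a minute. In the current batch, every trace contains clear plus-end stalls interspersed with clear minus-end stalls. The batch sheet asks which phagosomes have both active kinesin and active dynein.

One placement samples only the motors that engage in that orientation. When a cargo pulls just one way, it must therefore be lifted, tumbled and retested before a motor is called absent. These phagosomes already pull both ways, so score them as usual.

1. Mark the stalls in each direction, because they demonstrate each motor's activity.
2. Enter "both" for every phagosome, since another orientation could not undo that evidence.
3. Complete the sheet from the existing traces, as neither motor remains to be found.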